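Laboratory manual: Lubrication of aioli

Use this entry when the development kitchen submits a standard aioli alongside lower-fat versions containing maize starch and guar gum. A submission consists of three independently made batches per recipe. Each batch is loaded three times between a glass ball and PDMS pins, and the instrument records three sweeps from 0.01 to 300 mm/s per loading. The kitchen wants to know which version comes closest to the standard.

The customary treatment is to reject sweep 1 as running-in and average the remainder, but this assumes that the aioli stays unchanged. Shear and warmth can lower friction more in thickened, lower-fat recipes, so a real difference may almost disappear by sweep 2.

1. Run every loading at 37 °C and 1 N, resting it for five minutes before each rising logarithmic sweep. Products are comparable only after the same treatment.

2. Keep sweep 1 and average only sweeps with the same number. This step matters most, because each sweep measures a different state. At each speed, add the sweep 1 coefficients from the fresh loadings, divide by the number of loadings and calculate the standard deviation. Repeat for sweeps 2 and 3. Base claims about recipes on the batch means, since loadings from one batch share a preparation.

3. Draw one panel per sweep, with every recipe plotted against log speed. The first shows nearly intact aioli, and the others show increasingly worked material.

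4. Compare recipes within panels, including the slowest speeds. Differences can be largest at the boundary friction peak and small near the minimum, while high-speed friction tends to follow viscosity. Locate these regions on your curves.

5. Calculate (μ₁ − μ₃)/μ₁ at the peak for each loading, where μ₁ and μ₃ are the first- and third-sweep friction coefficients. Comparing this fraction shows which recipe changes most.

6. Use one pin set per batch, cleaning it between loadings. High friction that returns with fresh aioli rules out permanent wear as the explanation. A drop seen only on new pins suggests conditioning.

7. Omit sweep 1 only if conditioning alone explains it, and pool sweeps only if they agree within replicate scatter for every recipe. Otherwise, you lose product differences.

8. Correlate any panel scores with friction by speed and sweep, then validate on new products. Chance correlations are easy to find, and no sweep is known to represent the mouth best.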